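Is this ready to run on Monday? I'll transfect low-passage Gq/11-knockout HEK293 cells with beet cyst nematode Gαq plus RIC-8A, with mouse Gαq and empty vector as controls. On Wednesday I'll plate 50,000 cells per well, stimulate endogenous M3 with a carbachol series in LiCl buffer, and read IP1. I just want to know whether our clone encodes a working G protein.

Best answer: Not quite. Your only evidence that the stimulus is strong enough will come from another protein. Response thresholds differ, and a system operating beneath its own gives you background however capable it is.

Neurons growing on stripes of a guidance protein do this. One population avoids the standard coating, while another seems indifferent until the coating is about five times stronger.

Your mouse wells could thus look excellent while a perfectly good nematode clone gives nothing. More carbachol needn't help, and neither need the chaperone you've included. This Gαq can remain silent with RIC-8A alone or with overexpressed M3 alone, and respond only when it has both. Poor folding combined with weak coupling is a plausible but unproven explanation.

Add M3 on Monday. Per 10 cm dish, use 0.6 µg of it with 3 µg Gαq, 2 µg RIC-8A and 2.4 µg empty vector. People's experience is mixed, so test the need in your cells by also running each addition singly and neither. Pair every mix with one lacking Gαq, and if everything stays flat, examine expression and localization before giving up on the clone.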